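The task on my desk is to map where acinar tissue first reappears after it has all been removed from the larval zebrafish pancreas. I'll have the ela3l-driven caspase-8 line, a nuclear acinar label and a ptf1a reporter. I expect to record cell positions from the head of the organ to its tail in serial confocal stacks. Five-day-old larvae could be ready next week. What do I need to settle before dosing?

My map needs a blank starting point, so age at treatment matters most. If I dose on days 5–7, something like a twentieth of the tissue will survive. Any surviving patch could then look like a place where regeneration begins. Dosing on days 7–9 removes virtually all of it, which is well worth a two-day wait.

I also need to choose the right baseline. Tissue is still clearing at washout, so I'll assess the loss two to four days afterward, as reporter volume divided by that of vehicle-treated siblings of the same age. Counting labeled nuclei will help me keep debris off the map.

I expect a few ptf1a-positive cells without ela3l to remain in the head, and I'll mark their positions. They probably supply the new tissue, though I would need lineage tracing to claim that.

I'll let next week's larvae reach day 7, add 5 µM AP20187, wash it out on day 9, and image every second day through day 17.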